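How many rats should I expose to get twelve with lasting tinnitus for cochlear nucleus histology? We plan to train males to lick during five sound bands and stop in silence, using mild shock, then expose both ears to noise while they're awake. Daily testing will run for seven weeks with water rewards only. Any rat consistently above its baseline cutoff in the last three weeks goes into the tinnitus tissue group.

Best answer: Your number depends on the fraction that score positive, and that fraction will be measured under different rules from the cutoff. The penalty that produced the baseline is absent from the tests.

An animal that holds back because a response is punished gradually resumes it on finding that nothing happens. This is extinction, and daily sessions give it plenty of opportunity. Your rats will lick more in silence whether or not they hear anything, and even shams can be expected to cross the cutoff. You would seem to need very few animals, but your tinnitus tissue would include rats that had simply learned that silence was safe.

Keep the training shock schedule and current unchanged after exposure. Use the lowest one-second shock that breaks each rat's spout contact, typically 0.25–0.75 mA, and never give it in the first two seconds of silence. Punish at most half of silent licks, with caps of two shocks per preceding band and ten per session. Tinnitus-like licking can survive this much punishment while controls stay suppressed.

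On that schedule, roughly half of awake, bilaterally exposed males stay positive through weeks five to seven, though the evidence is limited. Budget for about thirty exposed rats to leave a margin, and add shams that receive the same shock schedule throughout.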